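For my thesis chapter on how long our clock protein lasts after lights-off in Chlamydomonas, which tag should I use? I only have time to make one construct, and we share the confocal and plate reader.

I'd use codon-optimised NanoLuc with a 3xFLAG or 3xHA epitope in the same construct, assuming your plate reader does luminescence. It is sensitive enough for scarce proteins and avoids both chlorophyll autofluorescence and excitation light, which could disturb the dark response you're measuring. The epitope lets you confirm by western, on the same time-course samples, that the signal follows full-length protein.

Use the genomic gene with its own promoter and introns, tagging the C terminus through a short flexible linker unless that end is known to matter. Transform the null mutant if you have one, so rescue tests function. Screen around 100 colonies, because expression varies widely, and keep two or three lines with normal rhythms.

Entrain cultures in 12:12 light and dark, then sample just before lights-off and every hour or two afterwards, more often if the drop is fast. Harvest under minimal safelight, freeze immediately and read all the lysates in white plates in one booking. Sample equal culture volumes, since cells divide at night and per-cell values would exaggerate the loss.

That gives you abundance over time. For a half-life, add a parallel cycloheximide series and check that the tag hasn't stabilised the protein, using a native antibody if available.

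I'd choose mVenus instead only if localisation is central to the chapter. You'd still need the western, because a fluorescent tag can keep glowing after its partner is degraded and make the protein seem longer-lived.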